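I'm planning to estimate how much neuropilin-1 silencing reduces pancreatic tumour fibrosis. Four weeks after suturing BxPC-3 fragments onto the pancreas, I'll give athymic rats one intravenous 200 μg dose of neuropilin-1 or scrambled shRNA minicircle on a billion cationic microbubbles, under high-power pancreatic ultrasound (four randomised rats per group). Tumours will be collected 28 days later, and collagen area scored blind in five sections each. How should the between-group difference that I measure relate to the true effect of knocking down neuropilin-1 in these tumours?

The difference should be a fair, though imprecise, estimate of the effect of the partial knockdown this delivery achieves. If that knockdown substantially reduces fibrosis, you should still see less collagen at day 28. Complete silencing in every cell could do more.

Could a single dose fade soon enough to hide the effect? Silencing would have to end early, and collagen would then have to catch up. Minicircles lack the bacterial backbone that promotes plasmid silencing, and typically express for weeks. They are diluted in dividing cancer cells, but microbubbles stay in vessels and deliver largely to endothelium and nearby cells. More importantly, collagen accumulates and turns over slowly, so your endpoint records deposition across the four weeks. Late fading might trim the difference but is unlikely to erase it.

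The scrambled group shares the DNA, bubbles and ultrasound, so delivery injury is controlled for. Average the five sections within each rat and report the difference with a confidence interval based on four animals per group, expecting it to be wide.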